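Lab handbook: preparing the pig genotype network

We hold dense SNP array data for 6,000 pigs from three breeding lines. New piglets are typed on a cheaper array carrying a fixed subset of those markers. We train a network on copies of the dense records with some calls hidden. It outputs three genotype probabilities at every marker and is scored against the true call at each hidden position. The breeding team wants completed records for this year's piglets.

Hiding calls is a weak sole augmentation when a contrastive encoder learns population structure by matching two views of one individual. There, exact visible calls may serve as a fingerprint, and random one-allele changes should be the main corruption. This network, however, is scored on recovering each hidden genotype. It has no views to match, and accurate neighboring calls are the very evidence it should use. Ordinary masking is right.

1. Split the pigs into training, validation and test sets, keeping litters together and testing on the youngest. Littermates spread across sets could make performance on future litters look too good.
2. Align marker positions and allele coding between the arrays. A dosage must mean the same thing in training and in use.
3. Hide the markers absent from the cheap array, plus a few others at its usual no-call rate. This reproduces the input that piglets will supply.
4. Leave the visible calls unchanged. Heavy allele flipping would damage the local linkage information from which hidden genotypes are inferred.
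5. One-hot encode 0, 1, 2 and missing separately, so that a gap cannot be mistaken for a homozygote.
6. Minimize the mean of −log(probability assigned to the true genotype) over hidden positions. Skip original no-calls, because they have no known answer, and stop when validation loss no longer improves.
7. Reduce the test records to the cheap panel and calculate each predicted dosage as P(1) + 2P(2). Report its squared correlation with the true dosage by line and allele frequency, since overall agreement conceals poor recovery of rare alleles.
8. Run an established imputation program on the same split, to learn whether the network is worth using.
9. Complete the piglets' records with the better performer. Retain the probabilities and label imputed calls, so that breeders can distinguish predictions from measurements.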